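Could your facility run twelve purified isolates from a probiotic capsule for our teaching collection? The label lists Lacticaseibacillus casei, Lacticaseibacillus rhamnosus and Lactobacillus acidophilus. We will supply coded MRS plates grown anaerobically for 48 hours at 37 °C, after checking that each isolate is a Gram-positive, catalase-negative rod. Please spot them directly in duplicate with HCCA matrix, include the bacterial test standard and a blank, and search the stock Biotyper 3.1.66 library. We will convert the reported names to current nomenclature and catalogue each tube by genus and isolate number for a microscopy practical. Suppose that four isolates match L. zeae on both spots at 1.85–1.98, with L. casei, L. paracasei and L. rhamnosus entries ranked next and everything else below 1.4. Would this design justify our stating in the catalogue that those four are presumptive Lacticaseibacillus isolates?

The name L. zeae is missing from your capsule's label, but it is an unsurprising match. It is a very close relative of L. casei, with a tangled naming history, and the abundant proteins that MALDI detects are very similar across that group. An older library with a limited set of reference strains can readily put it first for an isolate sold as L. casei. That result alone would suggest neither contamination nor mislabeling.

Scores of 1.85 to 1.98 fall below the conventional species threshold of 2.0 and within the range accepted for a probable genus. Direct spotting often lowers scores for Gram-positive rods because their thick walls release protein less readily. Formic acid extraction might raise them, but your catalogue needs no species name. Agreement between spots, with a passing standard and a clean blank, makes a bad spot, miscalibration or contaminated matrix unlikely.

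Does a genus match in this library still hold now that the old Lactobacillus has been divided? The score alone would leave some doubt, because the old genus covered many groups that now have separate names. Your ranking supplies what is needed. L. zeae, L. casei, L. paracasei and L. rhamnosus all belong to Lacticaseibacillus, so any reshuffling among them gives the same catalogue entry. Everything else scores below 1.4, which sets aside L. acidophilus, the one labeled organism that remains in Lactobacillus.

An organism absent from the library is always possible. To mislead you, though, it would have to come from another genus while resembling these four species specifically, growing anaerobically on MRS as a Gram-positive, catalase-negative rod, and turning up in a product said to contain two Lacticaseibacillus species. The word presumptive amply covers that small chance, and sequencing would add expense without changing a microscopy practical.

I would be confident in the genus, while leaving the species open. Send the plates as you propose, and if those are the results, catalogue the four as presumptive Lacticaseibacillus with their isolate numbers.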